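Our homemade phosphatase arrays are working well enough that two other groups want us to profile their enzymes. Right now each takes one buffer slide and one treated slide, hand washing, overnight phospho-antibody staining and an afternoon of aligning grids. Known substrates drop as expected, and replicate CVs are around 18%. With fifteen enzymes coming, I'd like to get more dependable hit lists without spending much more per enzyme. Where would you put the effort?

I'd put most effort into enzyme dosing, independent replication and checking that lost signal means lost phosphate. An 18% CV is workable for large drops, but overdigestion makes good and poor substrates look alike.

1. Titrate each enzyme in a cheap pNPP, DiFMUP or phosphopeptide assay first, so you don't waste slides on dead preparations. Aim for roughly 50 to 70% loss on good array substrates.
2. Share two buffer slides across each batch of about five enzymes, using the same buffer and print lot, and run two treated slides per enzyme. That takes 36 slides instead of 30.
3. Wash slides together in a rack with fixed times, and reserve one antibody lot. Bound enzyme can mask sites reproducibly, so strip all slides, including buffer controls, before staining. If the surface tolerates it, use a brief SDS wash or 6 M then 3 M urea for 20 minutes each, then water.
4. Print fluorescent corner markers and use automatic grid fitting to recover those afternoons. Normalize to controls the enzyme cannot change, since broad activity shifts the slide median.
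5. Fix the hit rule beforehand. Exclude dim spots, start with at least 50% loss on both slides, and compare buffer slides to estimate false positives from noise.

Test three to five hits and one non-hit per enzyme in solution with malachite green, and report untested hits as candidates. Ask both groups for phosphate-free stocks and, where available, an inactive mutant, worth one extra slide at equal concentration. Shared hits may reflect contamination or trapping of real substrates, so investigate before discarding them.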